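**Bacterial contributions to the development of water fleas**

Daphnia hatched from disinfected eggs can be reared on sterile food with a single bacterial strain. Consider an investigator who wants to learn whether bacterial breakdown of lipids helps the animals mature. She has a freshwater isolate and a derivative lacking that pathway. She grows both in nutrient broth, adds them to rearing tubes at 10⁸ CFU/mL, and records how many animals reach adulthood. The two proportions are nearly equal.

This result shows only that the mutant suffices at that density. A large inoculum is itself food and may provide metabolites that bacteria would otherwise have to make from the diet. Greater precision cannot undo such compensation. The effect is known from limited work in mosquitoes, its mechanism is inferred, and it needs testing in Daphnia.

The informative design compares washed parent and mutant cells at about 10³ and 10⁸ CFU/mL simultaneously, because the sparse population must grow on the diet. Verify doses by plating, equalise food and include uninoculated animals. Should the parent fail at 10³, use its lowest reliable dose. Follow individually housed animals daily in independent replicates, and count viable bacteria in both water and hosts. Compare strains within each dose using the binomial mixed model `adult ~ strain * dose + (1 | replicate)`, correcting for multiple comparisons.

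A low-dose deficit with normal proliferation and colonisation implicates metabolism, subject to complementation, and its disappearance at high dose indicates masking. A deficit with reduced counts may merely reflect too few bacteria.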